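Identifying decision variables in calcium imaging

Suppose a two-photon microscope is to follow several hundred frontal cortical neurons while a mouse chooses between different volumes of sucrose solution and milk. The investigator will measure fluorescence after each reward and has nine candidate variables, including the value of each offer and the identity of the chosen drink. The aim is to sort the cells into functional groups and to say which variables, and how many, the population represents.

Imaging yields a trace for each cell, which averaging by trial type turns into a response profile. Cells following the same variable should have similar profiles, so variables can be judged by how well they reproduce clusters of profiles. Adjusted mutual information (AMI) measures this agreement.

It is tempting to read the number of variables from the AMI maximum. However, in macaque orbitofrontal recordings clustered just after juice delivery, that maximum gives about half as many variables as regression, and different ones. The comparison is not like-for-like, and the true count is unknown. For mouse imaging, this is a reason to check both methods.

Begin by averaging task-related responses in one window. Pool only sessions with identical trial types and similar relative values, splitting bimodal groups and removing outliers. Centre the profiles and variables and scale them to unit length. If either sign of encoding is possible, add mirrored profiles.

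Run spherical k-means over a range of cluster counts to obtain U, and confirm clustering against silhouettes from data shuffled within pool and trial type. For each variable subset, obtain V by assigning profiles to the nearest signed variable by cosine similarity, recording any variables that must enter together. Then calculate

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]),

where MI is mutual information, E[MI] its chance value and H entropy. Take a size-weighted mean across pools, examine the whole grid and jackknife over pools. Disregard two-cluster peaks after mirroring. Also run regression, admitting variables while each explains at least another 5% of responses.

Because the count is the question here, plant known variables in simulated profiles matching the experiment's trial types, correlations, noise and session variability, and apply both methods. If AMI undercounts, try regression's count first. If it recovers the count, take a low peak seriously and compare the methods within one window. Publish the best subset at every size, with the working count that this check supports.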